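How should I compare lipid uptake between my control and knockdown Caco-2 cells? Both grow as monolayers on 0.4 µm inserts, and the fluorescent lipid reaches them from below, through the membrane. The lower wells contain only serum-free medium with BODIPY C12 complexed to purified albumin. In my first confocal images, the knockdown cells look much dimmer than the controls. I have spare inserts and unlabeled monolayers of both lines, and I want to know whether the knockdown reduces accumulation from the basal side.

A 0.4 µm membrane selects lipid carriers by size. It passes albumin and exosomes but may retain large microvesicles and lipid droplets. That matters when donor cells release lipid in an unknown form, because dim recipients may then reflect a blocked carrier, and unfiltered conditioned medium is needed for comparison. Your lower wells contain no donors, and you supplied the carrier yourself. Albumin is only several nanometers across, far smaller than the pores, so the ordinary insert assay is appropriate.

1. Seed both lines at the same density on inserts from one lot, and differentiate them for the same time. Maturity affects lipid handling.
2. Measure electrical resistance across each monolayer, and exclude leaky ones. A leak would let probe reach the apical surface.
3. Prepare one batch of albumin-bound probe for all wells. The ratio of fatty acid to albumin sets how much is available for uptake.
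4. Add equal volumes below the inserts, with probe-free medium above. Leave some monolayers of each line unlabeled to measure background.
5. Sample a short time course, starting with 5, 15, 30, and 60 minutes. This helps distinguish slower accumulation from a lower plateau.
6. Wash every insert identically in cold buffer, and promptly collect confocal stacks at fixed, unsaturated settings. Measure inside the cells, above the plane of the membrane, so that dye on the support is not counted.
7. Subtract each line's background, average within each insert, and divide the knockdown signal by the control signal at each time.
8. Repeat with independent cultures, confirming the knockdown and comparable viability, and report the ratios with confidence intervals.

A ratio consistently below one supports reduced accumulation from the basal side. Both lines receive the same small carrier through the same membrane, so you can attribute that difference to the cells.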